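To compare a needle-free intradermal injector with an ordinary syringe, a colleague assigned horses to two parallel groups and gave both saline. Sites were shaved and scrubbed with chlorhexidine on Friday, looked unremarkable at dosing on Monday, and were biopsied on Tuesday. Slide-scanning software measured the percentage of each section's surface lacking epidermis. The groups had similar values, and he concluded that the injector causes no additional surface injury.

The conclusion is premature, because a weekend does not guarantee healing. Razor and antiseptic preparation can leave normal-looking equine skin microscopically ulcerated and inflamed, and the software would count those gaps in both groups, possibly obscuring injector damage. He should inspect the syringe sections, including areas away from the puncture. If they are ulcerated, similar percentages cannot establish safety. He should then repeat with gentle clipping, delay shaving until the moment of biopsy, and sample both untouched and prepared, uninjected skin. A pilot must confirm that this untested alternative preserves the epidermis.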